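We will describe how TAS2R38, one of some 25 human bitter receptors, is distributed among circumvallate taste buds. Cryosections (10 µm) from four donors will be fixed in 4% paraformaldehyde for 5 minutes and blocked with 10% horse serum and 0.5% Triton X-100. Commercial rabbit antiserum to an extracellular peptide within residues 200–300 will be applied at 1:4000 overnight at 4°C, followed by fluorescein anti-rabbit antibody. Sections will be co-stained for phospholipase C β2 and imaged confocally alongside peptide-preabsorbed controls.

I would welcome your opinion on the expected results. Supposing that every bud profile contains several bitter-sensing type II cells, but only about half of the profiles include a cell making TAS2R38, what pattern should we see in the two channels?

The signal begins as receptor protein in a subset of type II cells. A 10 µm section captures only part of each bud, leaving some expressing cells in neighbouring sections, but the supposition already refers to profiles, so no correction is needed. Brief fixation followed by Triton could let some membrane protein wash away. However, fixative penetrates such a thin section quickly, and loss would have to be severe to erase whole cells. Some dimming is more plausible. Permeabilisation also exposes receptor in internal membranes, so an extracellular epitope need not produce staining only at the taste pore.

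The antiserum could next bind other bitter receptors. Preabsorption would not reveal this, because the peptide would block cross-reacting antibodies too. To turn half the profiles into nearly all, the serum would have to recognise widely expressed relatives strongly enough to show at 1:4000. TAS2R38 has no close human paralogue, sharing only roughly a third or less of its residues with most family members, and the extracellular loops are especially variable. Substantial cross-reaction with an antiserum to one such peptide is therefore unlikely, although cells transfected with individual receptors would provide a direct check.

Finally, the fluorescein channel collects tissue autofluorescence along with bound secondary antibody. Lipofuscin could be mistaken for weak staining, but it is granular, appears across channels and persists after preabsorption, so it should add few false cells.

Phospholipase C β2 should therefore label several spindle-shaped cells in essentially every bud profile, including sweet and umami cells as well as bitter ones. TAS2R38 should appear in about half of the profiles, typically in one or a few cells that are also phospholipase C β2 positive. The remaining profiles should show phospholipase C β2 alone. Preabsorption should remove the cellular fluorescein signal and leave the other channel unchanged.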